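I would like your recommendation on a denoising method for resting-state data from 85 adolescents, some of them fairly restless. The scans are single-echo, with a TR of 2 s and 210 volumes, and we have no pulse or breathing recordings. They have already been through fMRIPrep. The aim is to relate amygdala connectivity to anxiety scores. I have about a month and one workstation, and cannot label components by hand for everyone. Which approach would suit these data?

I would use aCompCor with motion regression and censoring, which needs no labelling or physiological recordings. In Nilearn, take five white matter and five CSF components, six motion parameters and their derivatives, and the cosine drift terms from fMRIPrep. Censor volumes above 0.5 mm framewise displacement and require 150 remaining, which is five minutes. This should run within a day.

Repeat with global signal regression, and at 0.3 mm, to see whether the result holds. If censoring loses too many participants, ICA-AROMA is the automatic alternative, though it now runs separately from fMRIPrep.

Before testing your hypothesis, check amygdala signal dropout and whether motion correlates with anxiety. Also correlate connections with both mean displacement and the number of censored volumes, since motion in retained volumes can miss effects of data loss. If either association is widespread, revisit denoising or exclusions. Include mean displacement, age and sex in the group model.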